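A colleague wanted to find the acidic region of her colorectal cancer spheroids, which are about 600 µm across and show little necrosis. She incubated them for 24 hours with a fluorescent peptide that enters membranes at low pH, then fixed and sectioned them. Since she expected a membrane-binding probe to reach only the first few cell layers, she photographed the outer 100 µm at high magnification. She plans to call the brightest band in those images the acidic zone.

Her images probably leave out the strongest signal. After a day with 2 µM pH-low insertion peptide (pHLIP) variant 3, acid-dependent retention outweighs limited penetration, probably because inserted peptide keeps accumulating. She should expect a moderate rim, a trough at roughly 50-100 µm, and a much brighter core. The band she would select is the rim, which a non-inserting peptide labels about equally well.

She should image whole 5 µm equatorial cryosections and include parallel spheroids treated with the non-inserting control, K-pHLIP. Next, she should subtract background and plot both intensities against depth in 20 µm bins. If the dyes differ, she can use S(d) = P(d) − K(d) × P(rim)/K(rim), where P is the probe, K is the control, and d is depth.

The acidic compartment begins where the probe climbs beyond the trough while the control stays low. Because this pattern rests on one colorectal line, she should locate the boundaries in her own profiles. Numerical pH values would require independent calibration.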